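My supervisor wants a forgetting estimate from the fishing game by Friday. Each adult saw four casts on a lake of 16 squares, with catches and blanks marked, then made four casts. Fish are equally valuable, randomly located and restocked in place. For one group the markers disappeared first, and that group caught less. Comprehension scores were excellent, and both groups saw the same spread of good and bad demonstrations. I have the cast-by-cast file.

Subtracting mean catches would assume that both groups were attempting the same thing. Once the markers go, some adults may simply replay all four casts, blanks and all, however well they answered the comprehension questions. I can't count that as losing locations.

So my first table gets one row per person. It will hold catches ignored (M), blanks repeated (F), the share of imperfect demonstrations replayed exactly, and the share of demonstrations containing a catch that were wholly avoided. A share of at least one half defines a habit, though I'll inspect the histogram and try other boundaries. Are replayers commoner without markers?

Two checks follow. A player who recalls two catches and guesses the remainder matches with probability 1/C(14, 2), or 1/91, so regular matches aren't luck. Forgotten catches should also show up after perfect demonstrations, where replaying costs nothing.

On Friday I'll show the gap in (1−p)M + pF, where p is the chance of a fish in an untried square, both including and excluding replayers. Neither is a pure forgetting estimate, because the condition shapes who replays, and replayers might have forgotten outcomes. That needs its own recall test.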